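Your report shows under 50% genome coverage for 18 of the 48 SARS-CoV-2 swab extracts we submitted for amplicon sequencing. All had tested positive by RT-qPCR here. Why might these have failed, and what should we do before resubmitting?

The likeliest cause is too little viral RNA, since coverage often falls above Ct 30 even though RT-qPCR remains positive. Please compare Ct values for the 18 failures with the 30 successes.

If the failures were strong positives, suspect degradation, because sequencing needs longer intact fragments, or inhibition. Retest them neat and diluted tenfold. A Ct later than the original suggests degradation, while a dilution shift well under 3.3 cycles suggests inhibition. Identical gaps across strong samples would suggest primer mismatches, which we would address with updated primers.

Ideally, re-extract the original swabs and send about 20 µL on dry ice with fresh Ct values, avoiding repeated thawing. Prioritise those below Ct 30. Those at 30 to 33 may give partial genomes, and above that, another specimen is a better bet.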